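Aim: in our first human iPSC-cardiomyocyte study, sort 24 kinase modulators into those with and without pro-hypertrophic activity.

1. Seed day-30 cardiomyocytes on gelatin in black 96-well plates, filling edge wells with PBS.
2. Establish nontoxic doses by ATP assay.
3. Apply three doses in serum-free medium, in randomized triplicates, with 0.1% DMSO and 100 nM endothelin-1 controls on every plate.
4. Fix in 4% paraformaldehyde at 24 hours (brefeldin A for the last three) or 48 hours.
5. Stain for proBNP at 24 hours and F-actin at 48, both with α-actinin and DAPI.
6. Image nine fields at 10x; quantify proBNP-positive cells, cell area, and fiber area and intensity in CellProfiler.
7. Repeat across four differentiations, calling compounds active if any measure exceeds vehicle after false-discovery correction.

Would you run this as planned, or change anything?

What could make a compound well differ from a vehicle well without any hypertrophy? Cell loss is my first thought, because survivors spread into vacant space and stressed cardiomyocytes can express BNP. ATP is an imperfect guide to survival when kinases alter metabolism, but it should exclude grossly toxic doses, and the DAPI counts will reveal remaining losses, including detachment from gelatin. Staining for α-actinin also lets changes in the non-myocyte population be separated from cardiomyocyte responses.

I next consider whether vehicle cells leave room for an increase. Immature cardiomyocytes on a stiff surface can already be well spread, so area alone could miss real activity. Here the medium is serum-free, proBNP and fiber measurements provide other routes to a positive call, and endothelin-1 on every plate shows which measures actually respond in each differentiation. But does detecting 100 nM endothelin-1 mean that I would detect a weaker agonist? It only shows that the images register a very strong stimulus, and every inactive call here rests on images. Principles alone cannot tell me how much they miss. Limited experimental evidence in these cells indicates that proBNP staining and 10x morphology can both stay flat for compounds that raise NPPA or NPPB transcripts two- to fivefold, even when endothelin-1 responds. Confirming only the imaging hits would never recover those compounds.

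I would therefore make qPCR the deciding assay for all 24 and keep imaging as support. Seed a parallel set of plates from each of the four differentiations, making sure that the wells yield enough RNA. Treat for 24 hours in serum-free medium at the nontoxic doses, without brefeldin A. Alongside DMSO and endothelin-1, add 10 nM bryostatin-1 as a moderate control. Measure both NPPA and NPPB, subtract the mean Cq of ACTB and 18S, and calculate fold change against vehicle. Average the technical replicates so that each differentiation counts once.

Set the hit threshold from vehicle variability, with 1.5-fold as a provisional starting point. Call a compound inactive only if both controls respond and the upper confidence limits for both genes fall below that threshold. A clear rise in either gene indicates hypertrophy-associated signaling, though it does not prove growth.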